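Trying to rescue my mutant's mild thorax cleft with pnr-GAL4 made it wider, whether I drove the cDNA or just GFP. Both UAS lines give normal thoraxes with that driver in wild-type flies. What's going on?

The driver itself is the likeliest culprit. The standard pnr-GAL4 (MD237) is an insertion in pannier and a loss-of-function allele, and pannier is needed for thorax closure. One copy can be harmless in wild-type flies yet widen the cleft when closure is already compromised. That would explain why GFP and the cDNA behave alike, and it means you haven't yet had a fair test of rescue.

Less likely, your mutant is sensitive to GAL4 itself, particularly at higher temperatures, or the cross brought in a modifier on the driver chromosome.

To tell these apart, raise the mutant alone, with pnr-GAL4 but no UAS, with one copy of an independent null such as pnrVX6, and with an unrelated driver active in the notum. If both pnr chromosomes widen the cleft, pannier dosage is the explanation. If both drivers do but the null doesn't, suspect GAL4 and try 18 to 22°C. If only pnr-GAL4 does, outcross it for five or so generations and retest.

For the rescue, I'd switch now to da-GAL4 or a tubulin or Act5C driver, comparing cDNA with GFP in the mutant, ideally from the same landing site. If ubiquitous expression is harmful, or you need to show a requirement in the wing disc, ap-GAL4 covers the notum, though it is an apterous allele and needs the same control. A genomic rescue construct or small duplication is the best fallback, since it avoids GAL4 and gives near-normal expression.

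Keep the crosses uncrowded at 25°C and score blind, with sexes separate, measuring the gap between the dorsocentral bristles relative to thorax width. Measure your existing flies this way too, because a narrower cleft with the cDNA than with GFP would already suggest partial rescue. And if the independent allele does enhance the cleft, you have a useful genetic interaction with pannier to follow up.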